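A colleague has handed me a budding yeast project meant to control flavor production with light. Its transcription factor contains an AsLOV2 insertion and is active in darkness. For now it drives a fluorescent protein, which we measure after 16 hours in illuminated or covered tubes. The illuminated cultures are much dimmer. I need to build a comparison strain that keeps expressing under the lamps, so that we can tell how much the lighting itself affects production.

Each reading comes from fluorescent protein built up over many hours, so it reflects the factor's activity throughout the exposure. Even a modest change in DNA binding can produce a large change in expression. A mutant that is only mostly insensitive could therefore look very responsive.

That makes the customary C450V risky. It cannot form the flavin adduct, yet overnight it may still switch tenfold or more. I would then mistake switching for an effect of the lamps on the yeast. I will build Q513L instead, using full-length phototropin numbering, to interrupt signaling from the flavin to the Jα helix.

This preference rests on limited mammalian cell evidence, and other labs' findings are mixed, so our yeast needs its own test. I will grow Q513L, the parent and an insert-free strain for 16 hours, both covered and under our lamps. With nonfluorescent yeast as background, I will calculate (dark − background)/(light − background). Q513L passes if this is near one and its brightness matches the covered parent's.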